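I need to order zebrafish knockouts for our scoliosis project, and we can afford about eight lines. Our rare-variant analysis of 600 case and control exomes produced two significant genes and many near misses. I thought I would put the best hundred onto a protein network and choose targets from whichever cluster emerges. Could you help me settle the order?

A cluster built from a hundred genes could spend most of your fish on false leads. Network searches such as HotNet2 mainly filter what you supply, including connected noise, yet your two hits alone would miss real candidates.

Compute Benjamini–Hochberg q-values across all tested genes and retain network genes below 0.5. Should fewer than 20 remain, which is usual, use the network's top 20 by p-value. Run HotNet2 with −log p as their heat and zero elsewhere. Favor knockouts that persist across its four edge thresholds and have credible variants themselves.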